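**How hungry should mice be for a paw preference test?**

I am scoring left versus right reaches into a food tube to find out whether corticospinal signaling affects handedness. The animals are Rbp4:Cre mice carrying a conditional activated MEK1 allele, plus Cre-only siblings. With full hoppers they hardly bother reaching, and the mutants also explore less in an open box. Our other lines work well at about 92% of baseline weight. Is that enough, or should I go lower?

**Best answer:** Don't diet this cross at all. Your Cre hits liver too, where activated MEK1 causes overgrowth. Such mice can die on restriction that other lines tolerate, and a heavy liver may hide wasting on the scale.

Empty everyone's hopper 2-4 hours before a single 5-minute daily test, then refill it. Try two hours first, and pilot the schedule for your tube task. Look the mice over every day, and stop and get veterinary advice if any seem unwell. Their sluggish exploration might also originate outside the brain, although the liver's contribution remains untested.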